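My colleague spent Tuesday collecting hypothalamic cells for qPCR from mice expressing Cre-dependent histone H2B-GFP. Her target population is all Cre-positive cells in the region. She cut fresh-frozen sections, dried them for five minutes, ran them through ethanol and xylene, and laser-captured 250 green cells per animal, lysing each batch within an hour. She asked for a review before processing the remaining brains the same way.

Her procedure is appropriate. Drying unfixed sections causes trouble when the fluorophore is free in the cytosol and can apparently leak across membranes damaged by freezing. Her GFP is attached to a histone and held in chromatin, so that cause is absent.

A nuclear label does leave dendrites invisible. If she had to choose among labeled cells by shape, she would want a multipass fusion such as eNpHR3.0-YFP, which outlines processes after these same solvents. But Cre expression alone defines her population, and a green nucleus tells her everything she needs. She also has no need for the fresh embedding and continuously frozen handling used to preserve soluble tdTomato or EGFP in somata.

She should process the remaining brains as planned, combine each animal's lysates on one column, and amplify with a low-input kit. The ordinary quality checks apply: compare reporter mRNA against unlabeled neighbors, confirm cell-type markers, and assess RNA integrity on a larger collection.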